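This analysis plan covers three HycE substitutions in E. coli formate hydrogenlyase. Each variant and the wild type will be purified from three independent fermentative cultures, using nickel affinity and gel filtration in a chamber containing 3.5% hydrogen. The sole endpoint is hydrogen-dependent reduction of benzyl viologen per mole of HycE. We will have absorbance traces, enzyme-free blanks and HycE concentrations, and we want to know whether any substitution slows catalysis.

Hydrogen-uptake rates depend on an intact [NiFe] site, which anaerobic handling protects. Purifying under hydrogen does remove nearly all FdhF, so a project on FdhF contacts would call for purification in air. Our endpoint, however, follows electrons from hydrogen to dye and does not require FdhF. We will therefore purify in the chamber as planned, since air would cut activity roughly twentyfold. We will subtract blanks, convert initial slopes to rates per mole of HycE, and report variant-to-wild-type ratios with confidence intervals, treating each culture as one replicate.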